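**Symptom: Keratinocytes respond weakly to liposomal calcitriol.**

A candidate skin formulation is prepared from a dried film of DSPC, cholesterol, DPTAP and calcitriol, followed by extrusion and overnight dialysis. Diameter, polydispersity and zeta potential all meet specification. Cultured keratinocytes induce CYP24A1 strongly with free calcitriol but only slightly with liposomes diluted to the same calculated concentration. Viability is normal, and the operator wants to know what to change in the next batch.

Replace DSPC with DOPC, and calculate doses from an assay of the finished suspension. Cholesterol-containing DSPC vesicles typically end up with about 2% of the added calcitriol, whereas their unsaturated DOPC counterparts hold about 60%. The cells have probably received a fiftieth of the intended dose.

Passing the physical specifications does not exclude this fault, because well loaded and nearly empty vesicles have similar sizes and zeta potentials. Exchanging DPTAP for anionic DSPG will not cure it either. Tight packing of saturated chains is the likely cause, although that explanation is untested.

1. Forecast the stock concentration in µM as 2.4 × µg of calcitriol added × fraction retained / final mL. For 50 µg ending in 1 mL, expect about 2.4 µM with DSPC or 72 µM with DOPC.
2. Confirm that the highest dose needs no more suspension or lipid than the keratinocytes tolerate. Keep DSPC only if a rigid membrane is essential and this check passes.
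3. Prepare the batch, reserving one sample before extrusion and another after dialysis. Record the total volume at each stage.
4. Quantify drug and lipid in both samples by reversed-phase chromatography. Percent recovery is 100 × (final concentration × final volume) / (initial concentration × initial volume).
5. Compare the recoveries. Low drug recovery with good lipid recovery indicates poor loading, while a similar fall in both indicates lost vesicles.
6. Repeat the cell assay using each batch's measured content, since poorly loaded batches vary widely. Include free calcitriol and empty vesicles matched to each batch's lipid dose.
7. Reassay after storage, even if size and charge have not changed.

The percentages have a narrow evidence base, at about 50 µg of drug per mg of lipid with overnight dialysis. Use step 4 to establish your own values if the ratio, cholesterol content or purification differs.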